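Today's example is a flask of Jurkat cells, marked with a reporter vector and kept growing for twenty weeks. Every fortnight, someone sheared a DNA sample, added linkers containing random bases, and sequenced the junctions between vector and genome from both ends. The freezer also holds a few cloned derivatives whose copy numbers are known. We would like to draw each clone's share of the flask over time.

Ask yourselves what a filter does when errors are shared. Every read from one insertion crosses the same DNA. If that stretch disagrees with the reference, BLAT at 95% identity may discard nearly all of them. Your biggest clone disappears, and everyone else's share rises.

So align with BWA-MEM and drop the whole-read identity rule. Insist that the first three genomic bases match and that at least 60 align. Accept repeats only with high mapping quality, set ambiguous hits aside, and merge positions within roughly seven bases.

Now, what do you count? Those random linker bases are unique molecular identifiers. Divide each site's distinct identifiers by the sum over all sites. Shear lengths work for small clones, but in a large one, different molecules keep breaking at the same place. Even after correction, three quarters of the flask can look like about half. Raw reads can come closer.

Most clones survive strict filtering, and the evidence here rests on one line, so use your freezer. A clone with two copies should give two sites near half each. Dilute a single-copy clone into polyclonal DNA from 0 to 100%, choose settings with the lowest mean squared error, inspect every control for dropout, and keep those settings for all twenty weeks.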